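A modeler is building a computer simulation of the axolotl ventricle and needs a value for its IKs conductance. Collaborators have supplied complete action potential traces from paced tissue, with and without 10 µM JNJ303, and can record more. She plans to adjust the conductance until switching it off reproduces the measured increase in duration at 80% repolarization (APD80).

Nobody here has shown that JNJ303 blocks axolotl IKs. Roughly, observed delay = IKs delay + other delay, and her fit sets the last term to zero. In zebrafish, whose channel is nearly insensitive, that term probably explains the prolongation.

Because IKs works late, its loss should increase APD80 − APD25, the time from 25% to 80% repolarization. Because it backs up IKr, its loss should matter more once tissue has stabilized in the IKr blocker E4031. JNJ303 shows neither signature detectably in zebrafish. She should require both, plus voltage-clamp evidence of axolotl channel block, before fitting.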